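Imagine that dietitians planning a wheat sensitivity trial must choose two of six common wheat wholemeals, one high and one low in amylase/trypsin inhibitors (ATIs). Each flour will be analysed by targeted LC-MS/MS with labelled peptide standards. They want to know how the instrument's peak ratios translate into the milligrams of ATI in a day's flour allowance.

The standards enter after extraction, so they cannot account for protein that never reaches the digest. For each inhibitor, the peak ratio gives an amount which, converted to mass, is

A = C × m × f × R,

where C is the true content, m the flour mass, f the fraction of extract used and R the recovery through digestion. Thus A/(m × f) equals C × R. Summing across inhibitors and multiplying by the daily allowance gives the apparent dose.

Bulk protein yield does not tell us R. In some wheat flours, hot propanol/Tris/DTT with acetone precipitation, though it extracts ample protein, gives lower ATI totals than mild ammonium bicarbonate, with 0.19, 0.53 and WASI markedly down and only WCI up.

For a single flour, C cancels when one workflow's result is divided by the other's, leaving relative recovery. That ratio differs among laboratories, so measure it in triplicate, using f = 1 for a whole bicarbonate extract and f = 0.75 when precipitating 1.5 of 2 mL. Unless propanol recovers as much, characterise all six flours with 50 mM ammonium bicarbonate.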